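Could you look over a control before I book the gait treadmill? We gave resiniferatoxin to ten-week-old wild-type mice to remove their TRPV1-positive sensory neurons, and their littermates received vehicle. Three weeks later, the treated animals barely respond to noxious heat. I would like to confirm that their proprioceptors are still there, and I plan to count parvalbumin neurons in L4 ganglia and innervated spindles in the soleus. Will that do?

Yes. Those samples fall short when ablation follows Trpv1-Cre, which permanently marks some proprioceptors that express Trpv1 in the embryo. Because these cells serve back muscles, that design also requires thoracic ganglia, back muscle and the median motor column.

You treated wild-type adults, however. Resiniferatoxin acts on neurons carrying the channel at the time of dosing, and the embryonic expression in proprioceptors is long over by ten weeks. Go ahead with your plan. Count neurons per L4 ganglion and innervated spindles per soleus, blind to treatment, and compare them with the vehicle group.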